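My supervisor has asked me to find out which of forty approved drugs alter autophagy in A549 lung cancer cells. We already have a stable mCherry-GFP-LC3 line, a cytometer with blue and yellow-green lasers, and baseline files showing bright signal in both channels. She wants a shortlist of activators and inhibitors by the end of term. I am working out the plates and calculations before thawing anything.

My biggest decision is to give each colour its own score. GFP/mCherry is tempting because acid quenches GFP, but mCherry is then degraded and can fall nearly as much within six hours. Division would shrink an activator's effect and could hide an inhibitor that raises both signals.

First I need an A549 line expressing mCherry-GFP without LC3, which will get every treatment in parallel. Nonspecific shifts of several percent matter if my real effects are around a fifth.

Next I will starve cells for a range of times, starting around six hours, and choose an early point when both channels drop beyond replicate noise. Other labs have had mixed results, so this also tests whether the approach suits our line. Everything must be run live, since fixation removes the lysosomal pH gradient.

For every line and channel, I will calculate F = drug-well median / same-plate vehicle median. The correction is R = F(LC3 line) / F(control line). Then formation = 1 − R(GFP) and degradation = 1 − R(mCherry), with positive values meaning activation and negative values meaning inhibition.

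I will plot one score against the other and draw thresholds from vehicle variation in at least three independent experiments. GFP loss picks my candidate inducers. If mCherry falls too, that supports complete flux, and otherwise degradation may be lagging or limiting. Each candidate gets a dose series, since the best dose for formation might do nothing for degradation.

For validation, bafilomycin A1 should largely block both losses, whereas brief proteasome inhibition should not. In separate cells, I will use GFP-Rab7 turnover and LysoTracker to find doses that spare general endolysosomal activity. Then I will blot LC3 with and without bafilomycin and test fed and starved cells against their own controls, because effects can reverse.

I cannot claim that separate scores beat per-cell ratios. Those reduce expression noise, and I can still use them if mCherry proves stable under our drugs.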